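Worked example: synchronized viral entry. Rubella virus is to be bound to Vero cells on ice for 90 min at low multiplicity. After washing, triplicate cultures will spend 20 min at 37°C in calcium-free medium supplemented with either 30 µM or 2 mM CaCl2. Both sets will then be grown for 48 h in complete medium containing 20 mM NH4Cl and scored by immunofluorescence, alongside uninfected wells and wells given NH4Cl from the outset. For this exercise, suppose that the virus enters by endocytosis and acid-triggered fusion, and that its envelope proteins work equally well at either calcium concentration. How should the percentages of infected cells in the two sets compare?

I first ask which step actually sees the calcium difference. Binding on ice is the same for both sets, as is the 48 h of growth. Ammonium chloride raises endosomal pH within minutes, blocking later fusion and secondary spread, so the score reflects virus that fused during the 20 min warm period. Rubella fusion does normally require calcium, but I am told to assume that the envelope proteins work equally well at both concentrations. Any difference would therefore have to come from the cells.

Could 30 µM calcium slow uptake or acidification? With only a 20 min window, a substantial delay would lower the count. However, constitutive endocytosis and the endosomal proton pump do not need millimolar calcium outside the cell. At 30 µM, external calcium is still a few hundred times the resting cytosolic level, and the exposure is brief and involves no chelator. I would not expect enough disturbance of trafficking to matter.

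Could the cells detach? Low calcium loosens cadherin junctions and may cause some rounding, but attachment to the dish depends largely on integrins, which the medium's magnesium supports. Complete medium is restored after 20 min, and even modest cell loss would change the percentage only if it selectively removed infected cells.

Under the stated assumptions, I expect about the same percentage of infected cells in the two sets, giving a ratio near 1. Both percentages should be low, because the multiplicity is low and only some bound virus will fuse in time. Uninfected wells should show only background staining, and wells given ammonium chloride from the outset should be close to that.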